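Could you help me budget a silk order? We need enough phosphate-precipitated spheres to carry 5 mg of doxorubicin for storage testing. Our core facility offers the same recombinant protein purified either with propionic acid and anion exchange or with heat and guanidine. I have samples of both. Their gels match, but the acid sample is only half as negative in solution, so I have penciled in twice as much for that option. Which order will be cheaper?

Your draft may penalize the silk you need less of. Charge rankings can invert on assembly, and acid silk never exposed to guanidine can yield spheres twice as negative, cutting the required mass by roughly 40%. That is tentative, so make spheres from both samples.

Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin. Divide 5,000 µg by the micrograms removed to get the milligrams of spheres needed, then price that, allowing for yield.

Avoid adding precipitation and guanidine thiocyanate treatment without retesting. It evens out size and texture, with unknown effects on charge and loading.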